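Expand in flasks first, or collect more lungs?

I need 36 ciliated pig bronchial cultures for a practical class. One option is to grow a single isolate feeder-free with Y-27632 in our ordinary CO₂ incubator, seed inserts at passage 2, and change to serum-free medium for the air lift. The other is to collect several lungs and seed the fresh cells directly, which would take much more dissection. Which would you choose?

Growing pig airway cells this way becomes a concern when it goes on for a long time. By around passage 30, cells kept at ambient oxygen can still look healthy but break apart on differentiation, which is why extended expansions should begin at 2% O₂.

Your inserts will be seeded at passage 2, and at that stage cells grown in an ordinary incubator with Y-27632 differentiate well. Save yourself the extra dissections, expand the one isolate in flasks, and lift the cultures to air as usual.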